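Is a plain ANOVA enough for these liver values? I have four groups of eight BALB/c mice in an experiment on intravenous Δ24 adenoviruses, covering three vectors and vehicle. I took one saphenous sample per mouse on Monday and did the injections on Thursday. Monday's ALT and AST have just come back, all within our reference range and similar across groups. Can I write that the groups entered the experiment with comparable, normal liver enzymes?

Your blood was drawn three days before any virus went in, so yes, you can.

A lone normal result becomes misleading after injection. At that point, enzymes may climb around 12 hours, in association with capsids killing Kupffer cells, or around 48–72 hours, in association with viral gene expression in the liver. Neither process could have touched Monday's samples, and one draw is an ordinary baseline.

Check the hemolysis flags, plot the individual values, and tabulate each group's mean and standard deviation beside your reference range. Use medians and ranges if the values are skewed. You can run a one-way ANOVA for each enzyme if your protocol calls for it, although the size of the differences shows comparability better than a nonsignificant p-value does. Then write your sentence, stating when the blood was collected.

Any later claim about the vectors' toxicity will need both post-dose windows. Experience with that timing is mixed across labs, so verify it in your own system. Your baseline statement needs no further sampling.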